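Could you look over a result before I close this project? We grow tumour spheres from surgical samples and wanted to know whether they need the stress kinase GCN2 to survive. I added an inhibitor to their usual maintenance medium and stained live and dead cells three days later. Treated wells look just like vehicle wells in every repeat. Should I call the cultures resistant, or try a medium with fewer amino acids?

First check your recipe for Y-27632. This ROCK inhibitor is added to prevent cell death, and it can abolish the core killing caused by GCN2 inhibition. Every repeat would share that bias, even with fewer amino acids. Compact spheres create their own nutrient gradients and can respond in rich medium.

If it is present, let spheres form for about three days, wash it out, and run vehicle and drug, each with and without Y-27632. Make sure withdrawal is tolerated and leaves size and compaction comparable.

At 72 hours, score core and rim dead-cell fluorescence as integrated density − (object area × mean background). Compare each drug arm with its own vehicle. Killing only after withdrawal indicates masking. Confirm apoptosis with cleaved caspase-3.

Killing appears to need functional TP53, so genotype your cultures and include a responsive wild-type control. If they stay negative, check that the drug blocks starvation-induced ATF4. Keep glutamine restriction exploratory, since inhibition may then kill or protect.

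Evidence is thin and labs' results are mixed, so leave sensitivity undetermined until you have run this comparison yourself.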